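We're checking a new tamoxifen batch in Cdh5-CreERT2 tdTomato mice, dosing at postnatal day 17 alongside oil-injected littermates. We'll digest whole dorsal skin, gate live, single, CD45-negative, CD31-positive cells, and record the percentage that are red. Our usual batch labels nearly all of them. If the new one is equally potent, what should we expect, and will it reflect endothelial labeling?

Leaky recombination needn't trouble you, since the oil controls will measure it. A tissue-wide digest does raise another question, because a marker shared by unsuspected populations inflates the count of the intended one. Skin perineurial cells express VE-cadherin and are recombined by this driver. Receptor loss in them can even alter nerve branching, which is why assigning a knockout's nerve phenotype takes a driver that distinguishes them from vessels.

They will turn red in your mice too. However, they lack CD31, so they enter neither your numerator nor your denominator. You identify endothelium independently and only then ask about color. Expect nearly all gated cells to be red, read that as endothelial reporter efficiency, and run the assay unchanged.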